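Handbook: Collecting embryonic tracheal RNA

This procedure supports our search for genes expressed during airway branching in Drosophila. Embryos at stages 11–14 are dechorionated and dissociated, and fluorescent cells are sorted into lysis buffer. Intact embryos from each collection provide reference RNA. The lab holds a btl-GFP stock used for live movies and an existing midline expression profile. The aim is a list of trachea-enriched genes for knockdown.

1. Choose another enhancer, or paired labels coinciding only in trachea. Sorting on btl alone also captures midline, amnioserosa, lateral ectoderm and endoderm, and our midline profile addresses just one of these.
2. Survey whole embryos at high gain at each stage, because the sorter accepts fluorescence that microscopists overlook. Include btl-GAL4 if you are considering it, since its suitability is unverified.
3. Measure sorted-to-embryo qPCR ratios for every labelled tissue's markers. With btl, anticipate roughly doubled trachealess.
4. Reject labels that enrich other tissues as strongly as trachea, because their profiles will be mixed.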